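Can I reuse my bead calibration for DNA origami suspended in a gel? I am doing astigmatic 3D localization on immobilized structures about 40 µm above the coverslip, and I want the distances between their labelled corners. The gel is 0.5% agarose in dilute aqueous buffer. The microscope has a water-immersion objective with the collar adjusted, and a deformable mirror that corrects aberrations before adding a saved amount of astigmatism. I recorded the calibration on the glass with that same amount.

The usual approach is to correct the wavefront and add one saved astigmatism amplitude, and its flaw is that it can lose z sensitivity deep in a sample whose index differs from the immersion medium. Higher-order spherical aberration remains after correction and makes the spots rounder. People imaging tissue through oil therefore need simulations to tell them how much extra astigmatism to apply at each depth.

You are looking through water into a gel that is almost entirely water. The indices are effectively matched, so there is no appreciable buildup over 40 µm. Go ahead with the saved amplitude and your bead calibration.

Optimize the mirror at the working depth, add the astigmatism, and confirm that a spot lengthens along one axis above focus and along the other below it. Move the stage by a known amount and check that the fitted z follows. Then acquire, convert wx − wy to z with your existing curve, and correct drift before measuring the distances between corners.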